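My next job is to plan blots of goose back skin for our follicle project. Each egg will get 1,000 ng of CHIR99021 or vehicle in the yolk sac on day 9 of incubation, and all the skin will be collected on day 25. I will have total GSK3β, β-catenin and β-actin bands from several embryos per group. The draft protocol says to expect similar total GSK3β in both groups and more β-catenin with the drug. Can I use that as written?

I need to check the dose and timing first, because this drug can change the total GSK3β signal. In embryonic goose skin, that signal is below control levels from four to twelve days after a single dose, for reasons nobody has established. If we were collecting then, expecting matched bands would make properly treated samples look faulty.

Our harvest comes sixteen days after a day 9 injection. By that point, GSK3β is back at control levels with 1,000 or 2,000 ng per egg. It overshoots with 5,000 ng, but we are only giving 1,000. Similar totals are therefore the right expectation, and I have no dip to allow for.

The rest is routine. I'll run treated and vehicle samples together, divide each GSK3β and β-catenin band by the β-actin in its lane, and compare the groups. β-catenin still tends to be raised this late, so I'll look for it to stand above the scatter among vehicle embryos as my evidence of treatment. I'm keeping the protocol as written.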